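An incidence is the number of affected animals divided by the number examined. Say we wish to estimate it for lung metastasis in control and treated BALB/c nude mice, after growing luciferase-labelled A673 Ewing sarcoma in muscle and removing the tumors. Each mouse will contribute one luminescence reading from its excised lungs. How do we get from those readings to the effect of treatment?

A positive reading requires both that a mouse has metastases and that they yield detectable light. Let p be the true incidence and s the chance that an affected lung is detected. Ignoring false positives, the expected fraction that glows is q = sp.

For control and treated incidences a and b, the observed difference is therefore s(a − b), provided s is equal in both groups. As s approaches zero, the difference vanishes however well the treatment works. The readings alone cannot separate a low s from a low p.

For intramuscular A673 in BALB/c nudes, s is low: about half of untreated mice have microscopic lung metastases, which histology finds and imaging misses. We thus need a second measurement, taken regardless of signal. Fix every lung and examine hematoxylin and eosin sections.

Since laboratories differ in what they find, estimate s locally. Using cells confirmed to glow and about ten untreated mice, divide the number positive by both methods by the number positive on sections. This is only relative to histology, whose own sensitivity is undetermined. Calculate a and b from the sections, and report their difference.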